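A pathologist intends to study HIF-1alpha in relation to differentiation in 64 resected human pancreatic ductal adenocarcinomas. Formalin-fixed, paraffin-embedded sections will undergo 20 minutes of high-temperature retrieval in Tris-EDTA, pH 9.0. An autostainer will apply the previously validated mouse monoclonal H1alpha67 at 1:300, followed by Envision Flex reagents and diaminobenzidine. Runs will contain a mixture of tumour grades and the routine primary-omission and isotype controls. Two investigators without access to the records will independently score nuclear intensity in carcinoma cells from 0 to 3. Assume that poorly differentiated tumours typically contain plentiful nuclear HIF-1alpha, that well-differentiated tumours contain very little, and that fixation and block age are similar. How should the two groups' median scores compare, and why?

HIF-1alpha is normally hydroxylated and destroyed through the VHL pathway. When stabilised, for example by hypoxia, it accumulates in the nucleus. Formalin cross-links it in place, and heating at pH 9.0 re-exposes its epitopes. H1alpha67 then binds, and the Envision peroxidase polymer deposits brown diaminobenzidine at those sites. Under constant conditions, more antigen gives darker nuclei, although the relationship is only semiquantitative.

Because the protein turns over within minutes, handling before fixation could alter staining. To erase or reverse a contrast between plentiful and very little protein, however, handling would have to differ substantially by grade, and these resections were fixed similarly. Mixed runs spread staining variation across both groups, and the controls would reveal nonspecific background.

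The poorly differentiated tumours should therefore have the higher median score, roughly 2 to 3, compared with roughly 0 to 1 for the well-differentiated tumours. Individual cases may overlap, but the greater amount of nuclear HIF-1alpha will bind more antibody and produce more intense staining.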